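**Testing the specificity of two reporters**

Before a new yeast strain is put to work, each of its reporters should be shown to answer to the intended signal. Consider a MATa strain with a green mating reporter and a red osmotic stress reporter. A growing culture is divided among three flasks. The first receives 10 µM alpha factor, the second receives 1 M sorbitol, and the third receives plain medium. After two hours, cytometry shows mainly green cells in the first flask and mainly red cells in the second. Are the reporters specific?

The pattern supports specificity, and the ordinary calculation applies. Gate on single cells, correct for spectral overlap with single-color controls, and subtract the autofluorescence of a matching reporter-free sample. For each color, divide the median in a treated flask by the median in the untreated flask. If the untreated value is near zero, report the difference instead. A specific reporter rises strongly with its own stimulus and little with the other.

Red-only cells deserve more suspicion when sorbitol and pheromone share a flask. At these doses, something like a third of the population can then die, ceasing to make reporter while giving off spurious red light. For that design, KCl is the better osmolyte, and viability must be measured with both stimuli present.

In this example, however, each flask received at most one stimulus. Yeast normally tolerate sorbitol by itself, so the red cells can be read as osmotic responders, and the assay needs no repeat with salt. The conclusion covers each stimulus alone and leaves open how a cell handles both.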